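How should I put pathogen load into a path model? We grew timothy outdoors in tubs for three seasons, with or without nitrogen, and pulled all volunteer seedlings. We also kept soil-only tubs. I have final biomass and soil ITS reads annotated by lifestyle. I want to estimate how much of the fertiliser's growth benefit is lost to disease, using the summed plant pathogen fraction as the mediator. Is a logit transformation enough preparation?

Find out which taxa move that fraction and what they infect, and refit without the dominant one before you use it as a mediator. Your model assumes that the sum represents enemies of timothy, but the database includes fungi that attack any plant. Old tubs often contain moss, which survives the pulling of seedlings. If nitrogen changes both grass growth and the abundance of one moss parasite, you could estimate a convincing "cost of disease" from a fungus that never infects timothy. No transformation repairs that.

Start by recovering moss, liverwort and weed cover for every tub from pictures or notes, including the soil-only ones.

Next, calculate this for each variant and genus, using mean relative abundances:

Contribution = (taxon in fertilised tubs − taxon in unfertilised tubs) / (guild in fertilised tubs − guild in unfertilised tubs).

Back it up with negative binomial tests of individual genera and a false discovery rate correction.

Then comes the part that matters most. Confirm the names of the big contributors and look up their actual hosts, distinguishing likely timothy pathogens, generalists and specialists on something else. Rerun the nitrogen comparison without the top taxon, and again without those specialists. Show all the effect sizes. Do likewise for pathogen diversity, which can rise simply because one abundant fungus recedes.

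If the response holds among plausible timothy pathogens, build your mediator from them, keeping any dominant one that belongs there. If it rests on a moss specialist, report that fungus's response and make no claim about yield lost to disease.

Finally, examine or sequence moss and timothy separately, and plot the suspect against moss cover. Its absence from soil-only tubs would not identify the host, because those tubs lack the grass's shade and differ in moisture. Support for the moss explanation is still limited, which makes this direct check worthwhile.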